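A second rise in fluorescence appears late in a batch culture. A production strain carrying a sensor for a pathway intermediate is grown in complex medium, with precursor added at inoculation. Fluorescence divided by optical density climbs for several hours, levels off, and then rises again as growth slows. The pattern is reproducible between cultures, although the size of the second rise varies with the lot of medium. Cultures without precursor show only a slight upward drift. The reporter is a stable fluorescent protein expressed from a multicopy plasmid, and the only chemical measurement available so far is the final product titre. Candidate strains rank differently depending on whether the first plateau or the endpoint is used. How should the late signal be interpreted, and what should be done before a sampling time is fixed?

The late rise should not yet be read as more intermediate. Most likely, the stable reporter accumulates as dilution by growth slows, possibly helped by rising plasmid copy number. The small drift without precursor does not exclude this, because both effects scale with induction. A real increase is also plausible, since exhaustion of a lot-dependent nutrient could alter precursor uptake or downstream consumption.

Three checks should come before fixing a time:

- Calculate the rate of increase in background-corrected total fluorescence, divided by OD, from the existing curves. A flat or falling rate during the second rise points to reduced dilution, while an increase suggests more synthesis, allowing for maturation delay.
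- Measure intermediate, precursor and product at the plateau, during the second rise and at the endpoint. Use rapidly quenched samples from three or four strains that change rank, in two medium lots.
- Include a constitutive reporter on the same backbone to reveal copy number and general expression effects.

Provisionally, use the first plateau, matched by growth phase, and reserve one medium lot for screening. Choose the later window if the chemistry supports it. If the goal is production, compare both rankings with the existing titres now, because a high intermediate level can indicate a downstream bottleneck.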